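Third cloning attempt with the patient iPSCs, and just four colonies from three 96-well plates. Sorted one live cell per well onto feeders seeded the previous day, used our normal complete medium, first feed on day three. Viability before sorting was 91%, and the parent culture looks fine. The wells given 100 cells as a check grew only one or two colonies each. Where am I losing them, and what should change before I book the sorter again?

You're most likely losing them to dissociation-induced apoptosis, since you don't mention a ROCK inhibitor. The 100-cell wells also gave only 1 to 2%, so missed deposition isn't the main problem.

1. Add 10 µM Y-27632 an hour before Accutase, and keep it in the sort buffer and plates until the day three half feed. CloneR2 or CEPT often works better still.
2. Reduce sorting stress with a 100 µm nozzle at about 20 psi or less, and plate within an hour.
3. Check feeder coverage, and use 50% feeder-conditioned medium with fresh bFGF. If your feeders are human mesenchymal cells, though, added bFGF may suppress cloning, so compare wells with and without it first.

Before booking, hand-plate 100 cells per well with and without inhibitor. Good growth in both implicates sorting, while poor growth in both suggests feeders or dissociation. Your fallback is sparse plating, picking colonies and subcloning.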